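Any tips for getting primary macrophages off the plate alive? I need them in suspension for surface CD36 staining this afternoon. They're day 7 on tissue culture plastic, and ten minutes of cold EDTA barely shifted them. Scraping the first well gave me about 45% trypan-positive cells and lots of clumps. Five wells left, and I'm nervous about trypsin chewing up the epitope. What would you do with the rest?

I'd switch to Accutase, which is much gentler than trypsin, and try one well first. Rinse twice with calcium- and magnesium-free PBS, cover with Accutase, and leave at 37°C for 15 to 20 minutes. Once the cells round up, tap the plate and wash them off with a P1000. Collect them into cold medium and give the holdouts another 10 minutes with fresh enzyme.

Accutase can reduce some macrophage markers, so check CD36 against your scraped cells, if you still have them, gating on live singlets. If the signal is comparable, lift the other four wells the same way.

If it drops, or you have no Accutase, use 5 to 10 mM EDTA in PBS on ice for 30 to 40 minutes, then pipette. Ten minutes is often too short at day 7. Ease off any remaining rounded cells with a soft cell lifter. Should they still refuse, stain in the well and image instead.

Spin at 300 g for 5 minutes and keep everything cold in polypropylene tubes, using PBS with 2% serum and 2 mM EDTA. Filter out clumps, and include Fc block and a viability dye, since dead cells bind antibody nonspecifically.

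Next time, grow them on non-treated petri plastic, which makes lifting far easier.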